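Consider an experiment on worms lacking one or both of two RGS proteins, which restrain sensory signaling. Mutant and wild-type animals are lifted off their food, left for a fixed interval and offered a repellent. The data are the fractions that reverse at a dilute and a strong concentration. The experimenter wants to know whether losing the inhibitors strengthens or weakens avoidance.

The design follows from a proposed model of these fractions.

1. Suppose moderate excess signaling in ASH neurons enhances avoidance, whereas a large excess reduces synaptic output.
2. Food deprivation dampens signaling. A mutant therefore passes from large to moderate excess, and from apparent insensitivity to hypersensitivity.
3. Losing two inhibitors creates more excess, which takes longer to subside. For rgs-2 and rgs-3 with quinine, expect the switch around 30 minutes in singles and 45–60 in the double.
4. Between those switches, the genotypes appear to have opposite phenotypes, even with perfectly matched waits.

Time must therefore vary. Test separate animals of every genotype at 10, 30, 45 and 60 minutes, with buffer and both concentrations. Because wild-type avoidance declines too, measure it at every time t and calculate, for each dose:

D(t) = mutant fraction responding at t − wild-type fraction responding at t.

Plot D(t), test the genotype-by-time interaction and extend any rising curve. The explanation for the double's delay has not been tested directly, and other inhibitors may differ, so rely on your measured curves.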